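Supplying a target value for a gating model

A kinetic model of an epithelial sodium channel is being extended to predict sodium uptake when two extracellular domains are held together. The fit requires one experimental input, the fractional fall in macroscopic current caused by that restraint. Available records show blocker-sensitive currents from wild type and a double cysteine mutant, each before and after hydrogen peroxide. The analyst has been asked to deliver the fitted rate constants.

Before fitting, remeasure the inhibition using 1 µM copper sulfate for about 40 seconds, including wild type and both single mutants. Peroxide can suppress current through an unpartnered cysteine, a loss that resists DTT, and wild-type normalization would build that error into the rates. Copper can avoid it, although the evidence covers only one pair. Confirm that the controls hold steady and that the double mutant's loss survives washout but reverses with 10 mM DTT for one minute. Then fit that fractional loss, remembering that per-channel rates also depend on the fractions linked before and after treatment.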